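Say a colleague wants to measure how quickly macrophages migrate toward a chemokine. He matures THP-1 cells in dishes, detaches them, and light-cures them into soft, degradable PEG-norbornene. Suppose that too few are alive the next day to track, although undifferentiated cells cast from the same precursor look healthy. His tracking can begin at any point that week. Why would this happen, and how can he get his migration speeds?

THP-1 macrophages raised on plastic can die after an encapsulation that their monocytes withstand. The reason remains open. Detachment may injure them, or they may be more vulnerable to radicals during curing.

Experience varies among labs, so he should verify the pattern with about three gels per order and replate some detached cells. If those also die, his harvest or PMA treatment needs attention.

Since tracking can wait, he should embed monocytes, apply 200 nM PMA for 72 hours, wash twice, and confirm viability, CD11b and CD68 before measuring migration.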